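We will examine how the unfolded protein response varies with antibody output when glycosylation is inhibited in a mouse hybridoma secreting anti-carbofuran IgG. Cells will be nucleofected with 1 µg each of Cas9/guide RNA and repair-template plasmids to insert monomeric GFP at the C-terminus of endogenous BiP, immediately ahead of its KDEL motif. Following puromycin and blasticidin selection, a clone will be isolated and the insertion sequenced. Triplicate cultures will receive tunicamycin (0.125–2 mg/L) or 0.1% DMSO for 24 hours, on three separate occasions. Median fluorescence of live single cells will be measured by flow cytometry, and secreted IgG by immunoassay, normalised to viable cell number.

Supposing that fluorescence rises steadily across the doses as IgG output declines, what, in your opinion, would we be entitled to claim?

You could claim that, in this clone, 24 hours of tunicamycin produces a dose-dependent rise in BiP, consistent with activation of the unfolded protein response, together with a fall in IgG secreted per viable cell. This is an inverse association across doses, and it does not establish that the response itself reduces secretion.

The reporter suits that claim. BiP is a major target of the unfolded protein response, and tagging the endogenous gene keeps it under its normal regulation. A C-terminal tag could disturb retention in the endoplasmic reticulum, but placing GFP ahead of KDEL leaves the retrieval signal at the end of the protein, where it needs to be. Any modest effect of the tag on basal stress is shared by the DMSO controls and would not by itself generate a dose response. Since BiP is long-lived, fluorescence reflects accumulation over the treatment period.

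Cell death is also an unlikely explanation for the pattern, because fluorescence is measured in live single cells and IgG is normalised to viable cell number. Loss of the Fc glycan generally leaves antigen binding and recognition by ordinary anti-IgG reagents intact, so the lower immunoassay signal can reasonably be read as less antibody. The three separate occasions should serve as the independent replicates, with triplicates averaged within each.

The limit on causation comes from tunicamycin acting upstream of both measurements. Blocking N-glycosylation causes many proteins to misfold, which induces BiP, and it may also impair antibody assembly or export independently of that signalling. Your stated aim is to describe how the response and antibody output vary together when glycosylation is inhibited, and this result would answer that question at the level of the culture.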